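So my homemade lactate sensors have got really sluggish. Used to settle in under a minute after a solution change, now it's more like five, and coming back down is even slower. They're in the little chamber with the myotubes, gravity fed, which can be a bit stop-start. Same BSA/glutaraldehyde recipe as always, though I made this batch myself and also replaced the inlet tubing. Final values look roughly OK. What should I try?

I'd suspect a thicker or more heavily crosslinked coating first, followed by slow exchange in the chamber. To separate them, move a sensor between stirred beakers of buffer and lactate, alongside an old one if you have it.

If it's still slow, recoat with about half the volume, checking the glutaraldehyde dilution and curing time against the recipe. Apply the mixture straight away, because it thickens as it stands.

If it's fast, run dye through the chamber without cells and watch it clear. Look for trapped bubbles, wider or longer tubing, and gaps at the connectors, all of which can prolong washout. Match the old tubing, prime with prewarmed medium and raise the reservoir. If flow stays stop-start, borrow a syringe pump, since myotube lactate accumulates whenever it stalls.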